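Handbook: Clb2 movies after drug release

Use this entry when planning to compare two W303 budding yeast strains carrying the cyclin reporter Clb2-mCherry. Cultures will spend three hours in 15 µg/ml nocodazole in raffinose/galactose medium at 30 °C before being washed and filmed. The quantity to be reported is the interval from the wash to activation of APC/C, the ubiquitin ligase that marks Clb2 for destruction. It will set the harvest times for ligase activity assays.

1. Image Clb2 alone. Under these conditions, over half of the W303 cells that clear Clb2 start doing so with the checkpoint protein Mad2 still in foci, the customary indicator of unattached chromosomes. A Mad2 channel is therefore needed when a result is presented as reattachment or checkpoint satisfaction. This assay asks when APC/C turns on, and Clb2 destruction reports that whatever the chromosomes are doing.

2. Wash both strains identically and record the time. Every interval is measured from this moment, so uneven handling would look like a strain difference.

3. Subtract background and smooth each cell's trace. This prevents a single dim frame from being taken for the beginning of degradation.

4. Mark the start of the sustained decline. The time at which fluorescence vanishes also depends on how much cyclin the cell had accumulated.

5. Tally cells that stay arrested or degrade only partly in separate groups, because pooling them would obscure the timing of complete responses.

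6. Report the onset times as APC/C activation times, and schedule each strain's harvest from them.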